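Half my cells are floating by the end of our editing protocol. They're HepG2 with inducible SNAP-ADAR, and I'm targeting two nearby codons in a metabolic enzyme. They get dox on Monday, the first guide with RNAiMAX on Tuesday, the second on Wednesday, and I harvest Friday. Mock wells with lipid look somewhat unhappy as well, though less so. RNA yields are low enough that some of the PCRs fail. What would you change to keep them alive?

I'd give both guides in a single transfection and harvest earlier. The unhappy mocks suggest that two consecutive lipid doses are the main problem, with the guides adding further stress. Induce on Monday, transfect on Tuesday, replace the medium after about six hours, and harvest on Wednesday or Thursday, since 24 to 48 hours is usually enough for editing.

For a 24-well, start with 1 µL RNAiMAX and 10 pmol total guide in 500 µL of serum-containing medium, without antibiotics or selection drugs. Use collagen-coated plates and well-dispersed cells at 60 to 70% confluence, because sparse HepG2 cope badly and clumps transfect poorly. Mix the guides even if their binding sites overlap, since short SNAP-ADAR guides seem to bind briefly and leave while the edit stays. Confirm this for your pair against each guide alone, matching total dose with a nonoverlapping benzylguanine guide. Only if editing drops specifically with the overlapping partner would I try one guide spanning both codons, or sequential delivery with half the lipid and a recovery day between doses.

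The next suspect is the guide itself, as phosphorothioate-rich oligos can be toxic at high doses. Less likely are stress from prolonged SNAP-ADAR expression and a real effect of editing your enzyme. One plate should separate these: compare untreated cells, dox alone, dox with one or two lipid doses, a nontargeting guide of matching chemistry, and your guides separately and together, with and without dox. If the nontargeting guide also kills, titrate down to 2.5 to 5 pmol. If dox alone hurts, use the lowest concentration that maintains editing, testing 10 to 100 ng/mL. Death that requires both dox and your targeting guides points to the editing, so harvest at 24 hours and consider supplying the pathway's product. Should even one low lipid dose be too harsh, switch to electroporation.

To rescue the PCRs meanwhile, lyse directly in the well, pool duplicates, and elute from a low-input column in about 15 µL. Skip vigorous washes, which strip off loosely attached cells, and keep the amplicon around 200 to 300 bases.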